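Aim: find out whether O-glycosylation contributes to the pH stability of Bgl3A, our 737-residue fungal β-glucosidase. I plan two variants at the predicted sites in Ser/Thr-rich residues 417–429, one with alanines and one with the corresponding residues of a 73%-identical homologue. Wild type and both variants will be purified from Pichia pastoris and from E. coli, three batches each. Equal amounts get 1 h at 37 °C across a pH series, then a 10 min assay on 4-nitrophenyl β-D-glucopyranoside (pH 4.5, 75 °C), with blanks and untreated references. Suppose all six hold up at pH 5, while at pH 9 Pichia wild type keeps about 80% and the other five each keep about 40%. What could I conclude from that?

My first worry is that replacing residues changes the protein as well as removing sugars. Mutating glycosylation sites works cleanly when the side chains are structurally dispensable, and I can't assume that here. To explain the result, though, the substitutions would have to halve the retained activity by themselves. In E. coli, where these sugars are absent, both variants match wild type at 40%, with plenty of room to fall further. Two different replacements also agree, so I find that explanation unlikely.

I also wonder about the host comparison, which relies on the proteins being otherwise equivalent. Pichia adds N-glycans and may fold or process the enzyme differently. But its variants should share those features, and they do no better than the E. coli proteins. The advantage needs both the glycosylating host and the native Ser/Thr segment.

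I would therefore conclude that O-glycosylation in residues 417–429 very likely protects Bgl3A against alkaline inactivation, roughly doubling the activity recovered after an hour at pH 9, with no detectable benefit at pH 5 under these conditions. Mass spectrometry would confirm that the predicted sites carry sugars. The result doesn't identify which sites matter, or distinguish slower unfolding from better recovery at assay pH.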